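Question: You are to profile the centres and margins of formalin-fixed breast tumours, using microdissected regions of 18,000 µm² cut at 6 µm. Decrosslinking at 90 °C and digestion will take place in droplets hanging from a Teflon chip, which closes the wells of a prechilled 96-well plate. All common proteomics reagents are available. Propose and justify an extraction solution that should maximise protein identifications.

Model answer: Evaporation seems the chief danger at 90 °C, but each closed well saturates with vapour and limits the loss to about 1 µL.

More important is how little solid surface the sample touches. Recipes for tiny samples are designed around losses to walls. Once most of the wall is gone, their ingredients may cost more than they recover.

The conventional choice would include dodecyl maltoside (DDM), which probably has little adsorption to prevent on this chip. That alone would not make it harmful. It is an empirical point, with no established cause, that identifications in these droplets can peak at zero DDM and decline as it is added. Including it by habit could hide proteins that distinguish centre from margin.

I would therefore cover each region with 13 µL of 25 mM triethylammonium bicarbonate (TEAB) in water, without detergent. After 40 minutes of heating and five of cooling, I would add 2.5 µL of trypsin/Lys-C at 10 ng/µL and digest for one hour at 37 °C.

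Because laboratories differ over the detergent effect, I would first test 0, 0.02% and 0.2% DDM, each on five or more matched regions searched as a separate set, and adopt detergent only for a reproducible gain.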